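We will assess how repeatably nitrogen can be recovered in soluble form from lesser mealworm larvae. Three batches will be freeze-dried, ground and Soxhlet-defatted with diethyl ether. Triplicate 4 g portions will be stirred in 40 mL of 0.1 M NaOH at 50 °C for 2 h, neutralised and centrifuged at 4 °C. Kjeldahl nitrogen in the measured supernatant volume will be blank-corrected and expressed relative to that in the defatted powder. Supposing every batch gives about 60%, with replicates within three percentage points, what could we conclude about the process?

Nitrogen starts mainly in protein, with smaller amounts in chitin and metabolites. Drying and ether extraction remove little, and any such loss precedes the defatted powder used as the denominator. Chitin and cuticle-bound protein then remain largely in the pellet, while peptides and other small compounds dissolve. Counting non-protein nitrogen would distort a protein yield, but it is legitimate in a nitrogen recovery.

Alkali can release amide nitrogen as ammonia, some of which may escape. Amides hold roughly a tenth of protein nitrogen, and these mild conditions should release only part of that, so the likely loss is a few percentage points at most. Neutralisation and chilling may precipitate some protein, and the wet pellet retains some solution. These losses properly reduce recovery, and using the measured supernatant volume avoids counting liquid that was never collected.

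The results would therefore show that the process repeatably recovers about 60% of the defatted powder's nitrogen in soluble form, with replicates agreeing within three percentage points and similar performance across the three batches tested. The figure describes nitrogen recovered after neutralisation and cold centrifugation, and does not by itself give the yield of intact protein.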